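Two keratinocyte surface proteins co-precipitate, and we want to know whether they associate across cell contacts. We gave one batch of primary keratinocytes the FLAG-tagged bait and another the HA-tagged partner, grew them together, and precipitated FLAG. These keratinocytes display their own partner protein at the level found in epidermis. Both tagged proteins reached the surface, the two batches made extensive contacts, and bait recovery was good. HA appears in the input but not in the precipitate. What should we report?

Begin with what an HA band would require. FLAG and HA were made in different cells, so a bait molecule must associate with a neighbour's partner, and that complex must survive lysis and washing. The signal therefore depends on the amount of bait able to bind, its contact with HA-bearing cells, and the stability of the complex.

The first quantity can be zero if the bait works only with partner in its own membrane and the bait cells have none. In a host lacking the partner, you would have to supply a distinguishable copy to the bait cells before interpreting a blank lane.

Here, however, the bait was introduced into keratinocytes that already display the partner at its tissue level. Any need for partner in the same membrane is met as it would be in skin. The native copy also lacks HA, so it cannot be confused with the neighbour's tagged copy.

Read the experiment as it stands, without an extra co-transfection. Report that association between neighbouring cells was undetected under these culture and lysis conditions.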